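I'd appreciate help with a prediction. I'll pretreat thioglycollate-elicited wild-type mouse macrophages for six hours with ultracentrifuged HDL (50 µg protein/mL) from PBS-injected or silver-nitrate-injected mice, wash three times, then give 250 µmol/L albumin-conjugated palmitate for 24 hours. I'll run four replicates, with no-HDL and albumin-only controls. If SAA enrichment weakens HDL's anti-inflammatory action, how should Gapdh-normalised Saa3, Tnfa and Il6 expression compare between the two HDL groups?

Saa3 is both one of your readouts and a secreted SAA isoform, so the macrophages could in principle add their own SAA to the HDL you are testing. To blur the comparison, they would have to load the control HDL with an amount approaching what the acute-phase HDL already carries. That is unlikely here. Silver nitrate induces enough hepatic SAA1 and SAA2 to make up a substantial share of HDL protein, very roughly 5 to 20 µg/mL at your dose. Macrophages that have not yet seen palmitate should secrete far less SAA3 in six hours. The main induction comes afterwards, when three washes have removed the HDL. SAA protein carried in on the particles also cannot register as Saa3 mRNA.

The straightforward prediction therefore holds. Palmitate without HDL should raise Gapdh-normalised Saa3, Tnfa and Il6 above the albumin-only baseline. Pretreatment with HDL from PBS-injected mice should blunt that rise, because its effects on membrane cholesterol and inflammatory signalling can outlast the washes. HDL from silver-nitrate-injected mice should blunt it less.

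Expect all three transcripts to be higher in the silver nitrate HDL group than in the PBS HDL group. The likely order is albumin only lowest, then PBS HDL plus palmitate, then SAA-enriched HDL plus palmitate, which should lie closer to palmitate alone and could match it if protection is lost entirely. The size of the gap may differ among the three genes.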